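A hurried reader of X-ray patterns from Technovit-embedded muscle might report missing collagen and tightly packed filaments. Both can result from processing, which shrinks the lattice and, by an unknown mechanism, erases the collagen signal. Features of a preparation are easily mistaken for biology.

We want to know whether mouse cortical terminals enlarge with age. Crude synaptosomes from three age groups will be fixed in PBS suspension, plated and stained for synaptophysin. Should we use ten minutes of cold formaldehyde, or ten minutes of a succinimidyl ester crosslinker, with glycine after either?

Each case infers living dimensions after chemistry that can pull material together.

- The filament spacing corresponds to terminal diameter.
- Embedding corresponds to fixation of loose particles.
- A shrunken lattice read as native corresponds to a cluster read as one enlarged terminal.

The choice of reagent does not carry over. Formaldehyde alone preserves muscle spacings well, but clumps suspended synaptosomes despite cold, brevity and glycine.

Choose the ester, specifically EGS, which adds no visible clumping. Use 2–2.5 mM for ten minutes and quench with 50 mM glycine. An hour on positively charged glass captures the negatively charged terminals without centrifugation. Their sizes should match an equally loaded unfixed sample. Because that sample can contain aggregates too, keep spins and delays minimal, and check each age group for particles bearing both VGLUT1 and VGAT, markers that seldom share a terminal.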